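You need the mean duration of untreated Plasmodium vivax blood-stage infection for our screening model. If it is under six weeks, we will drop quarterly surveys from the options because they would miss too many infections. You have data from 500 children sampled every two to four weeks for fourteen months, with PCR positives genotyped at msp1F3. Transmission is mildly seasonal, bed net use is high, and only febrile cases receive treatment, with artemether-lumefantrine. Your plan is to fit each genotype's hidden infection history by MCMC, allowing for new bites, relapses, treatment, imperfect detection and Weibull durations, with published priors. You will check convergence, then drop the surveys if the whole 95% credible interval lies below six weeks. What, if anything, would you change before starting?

Your decision turns on six weeks, and visits are two to four weeks apart, so an infection near that threshold appears in only a few samples. Much of its duration will have to be inferred.

A bite puts a genotype into the blood and may also leave it dormant in the liver. The blood infection can then clear, fall below detection or be treated. Artemether-lumefantrine spares the liver stages, so the same genotype can return. Recorded treatments can be handled as censoring, while mild seasonality should distort little. Bed nets reduce new bites, including repeat inoculations with a common allele, but do nothing to stop relapses.

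Next, the blood becomes a genotype call, and a minority clone can be missed. A positive, a negative and another positive might therefore be one long infection or two short ones. Even consecutive positives could conceal clearance and relapse. Your model allows for all this, but that doesn't mean the data can separate short infections with frequent relapse from long ones with patchy detection.

Those calls then become a posterior. Five hundred children reduce sampling noise without necessarily resolving that ambiguity, leaving the priors and Weibull shape to settle it. The chains could converge well on a narrow interval below six weeks even if the truth were longer, and you would discard a useful survey option.

I would add one recovery test before fitting the real data. Simulate repeated cohorts with true means of three, six and nine weeks, using your actual visit schedule and treatment rule, with relapse and detection rates chosen to give roughly your observed positivity. Fit them with the unchanged model and priors. Apply your rule only if it usually recognizes the three-week cohorts and rarely drops surveys for the others; otherwise, keep quarterly surveys. I can't tell whether your estimate will be biased, but I am confident convergence alone won't tell you.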